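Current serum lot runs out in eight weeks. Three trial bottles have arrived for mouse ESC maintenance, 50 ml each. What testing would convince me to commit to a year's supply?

I'd commit to a lot that matches your current serum over five passages and in a clonal assay, then differentiates normally. That takes about four weeks, so ask the suppliers now to reserve a year's quantity.

Run all three alongside the current lot, using one low-passage thaw and the same basal medium and LIF. Leave out 2i, which masks poor serum. In six-well plates, reseed a fixed number, around 200,000 cells, every two days, recording yield, viability and morphology. Give most weight to passages three to five, once the cells have adjusted. At 15%, each bottle makes about 330 ml of medium, enough for duplicate wells and the assays below.

The clonal assay usually separates lots best. Plate about 500 cells per gelatinised well in triplicate at your normal serum concentration, and add a set at 30% to expose toxicity. Stain for alkaline phosphatase after six or seven days, then score colonies blind as undifferentiated, mixed or differentiated. If the lots tie, repeat with a tenth of your usual LIF.

At passage five, check Oct4 and Nanog by flow or immunostaining. Nanog is normally patchy in serum/LIF, so judge it against the control. Then put the best one or two through your lab's usual differentiation, ideally including your fussiest line.

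I'd accept growth and plating efficiency within about 15 to 20% of the current lot or better, with no increase in differentiated colonies and no marked toxicity at 30%. Choose colony quality over growth speed, and repeat the clonal assay on the winner before ordering. If none passes, request new samples and ask for any remaining stock of your present lot.

Order by week five to allow for delivery, and keep 100 ml of the old serum frozen as a troubleshooting reference.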